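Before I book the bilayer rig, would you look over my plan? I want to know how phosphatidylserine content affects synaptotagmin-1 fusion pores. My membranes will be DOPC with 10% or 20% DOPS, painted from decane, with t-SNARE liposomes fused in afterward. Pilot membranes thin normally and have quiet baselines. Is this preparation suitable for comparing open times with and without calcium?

Yes, go ahead and paint them. Painting becomes unreliable when a required lipid, such as saturated DPPS, will not dissolve in decane. That is when you would dry an aqueous suspension over the aperture and add decane last. Your mixtures contain only DOPC and DOPS, which are unsaturated and dissolve readily, so that problem does not arise.

Use the same total lipid concentration for both stocks, confirm thinning, fuse in the t-SNARE liposomes, and rinse the cis chamber. Then add nanodiscs and compare open times across several independent membranes per condition.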